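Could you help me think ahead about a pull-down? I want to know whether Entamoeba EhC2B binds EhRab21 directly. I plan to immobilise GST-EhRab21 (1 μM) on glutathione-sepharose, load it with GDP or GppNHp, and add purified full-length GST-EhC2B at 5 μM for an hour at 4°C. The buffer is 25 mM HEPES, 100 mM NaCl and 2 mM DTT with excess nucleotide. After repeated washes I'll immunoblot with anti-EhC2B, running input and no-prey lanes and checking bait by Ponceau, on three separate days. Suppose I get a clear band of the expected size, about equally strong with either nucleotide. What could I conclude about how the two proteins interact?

Both proteins carry GST, so your prey can bind the glutathione-sepharose directly. The resin typically holds several milligrams of fusion protein per millilitre, and 1 μM bait is likely to leave many sites free. GST-EhC2B at 5 μM will occupy them and survive washing. GST also dimerises, so subunit exchange could add to the signal, although direct capture is the larger problem.

You would therefore expect a clear band, equally strong with GDP and GppNHp, even if EhC2B never touches EhRab21. The input and no-prey lanes cannot reveal this, and three repeats would simply reproduce it. You could conclude neither direct binding nor nucleotide independence.

Cleave the tag from EhC2B and remove free GST and uncleaved protein, or use His-tagged prey. Then compare GST-EhRab21 with GST-only beads and empty beads. Include about 5 mM MgCl₂ after loading and in the washes, since Rabs need magnesium to hold nucleotide tightly. Retention above those controls would support direct binding, and the nucleotide comparison would then be meaningful.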